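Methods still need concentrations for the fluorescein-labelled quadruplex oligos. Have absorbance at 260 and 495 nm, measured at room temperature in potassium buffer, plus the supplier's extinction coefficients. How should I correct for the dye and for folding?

Subtract the dye's contribution using c = (A260 − 0.3 × A495)/(ε260 × path length), where ε260 is for the unlabelled sequence.

- If the supplier's coefficient already includes fluorescein, as many do, use it with the uncorrected A260 to avoid correcting twice.
- Folding usually lowers A260, so coefficients for unfolded strands can underestimate concentration, sometimes by 10 to 20%. There is no universal factor. Dilute each stock equally into potassium buffer and potassium-free Tris, heat and cool both, and use their A260 ratio to correct your readings. For stubborn quadruplexes, digest with nuclease and use summed nucleotide coefficients.
- Treat concentrations from A495 alone as a rough check, since fluorescein absorbance depends on pH and conjugation.

If you can't remeasure, report the concentrations as dye-corrected, with no correction for folding.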